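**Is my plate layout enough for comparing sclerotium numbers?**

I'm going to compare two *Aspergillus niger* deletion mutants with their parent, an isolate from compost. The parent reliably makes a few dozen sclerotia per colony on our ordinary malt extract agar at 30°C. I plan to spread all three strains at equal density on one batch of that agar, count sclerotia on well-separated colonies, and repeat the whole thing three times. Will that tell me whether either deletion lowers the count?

**Best answer:** Yes, your layout answers that question. Plain agar becomes a problem when the parent makes no sclerotia on it, as with the laboratory strain N402 after six days. Parent and mutant can then both score zero, and you would use malt extract agar with 1% Triton X-100 to induce the trait. Your parent already produces sclerotia reliably on the very medium you will use, so a reduction has room to show. Keep your ordinary plates, and compare each mutant with the parent within each of your three runs.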